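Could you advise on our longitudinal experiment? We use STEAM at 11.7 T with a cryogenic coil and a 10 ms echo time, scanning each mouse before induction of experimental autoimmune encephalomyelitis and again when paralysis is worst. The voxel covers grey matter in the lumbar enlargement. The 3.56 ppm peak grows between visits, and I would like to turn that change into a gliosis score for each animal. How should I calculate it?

That growth is more plausibly glycine, a neurotransmitter that seems to dominate this peak in mouse lumbar cord, so it cannot serve as a gliosis score. Even at 11.7 T, glycine sits only about 20 Hz from myo-inositol, and broad cord lines blur them together. Subtracting baseline does not reveal which one changed.

Fit both visits with a basis simulated for your STEAM sequence that includes both compounds. Calculate paired changes only where Cramér-Rao bounds are about 15% or better. Myo-inositol may prove unmeasurable, leaving its change unknown. Score gliosis from stained sections instead.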